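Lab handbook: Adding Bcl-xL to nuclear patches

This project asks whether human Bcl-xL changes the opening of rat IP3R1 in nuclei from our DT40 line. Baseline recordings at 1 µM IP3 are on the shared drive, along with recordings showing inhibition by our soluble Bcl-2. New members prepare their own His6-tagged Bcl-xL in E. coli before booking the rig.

1. Express residues 1–233. Do not copy our Bcl-2 truncation, because purified Bcl-xL appears to need the membrane anchor that Bcl-2 can spare.
2. Measure each batch's intact mass. Bacteria can clip the tail, and neither routine gels nor N-terminal tags reveal this.
3. Confirm that tens of nanomolar protein inhibits liposome dye release by 100 nM Bax plus 20 nM cBid. Anchorless protein can fold well and melt higher yet do nothing at these doses.
4. Patch full-length, truncated and vehicle samples in parallel, because the channel evidence remains thin.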